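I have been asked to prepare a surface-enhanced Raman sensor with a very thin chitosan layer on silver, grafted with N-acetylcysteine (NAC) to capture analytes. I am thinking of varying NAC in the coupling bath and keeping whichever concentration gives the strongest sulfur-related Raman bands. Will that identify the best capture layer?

Enhancement favours molecules closest to the metal, so strong bands could come from NAC bound directly to silver. On gold, excess NAC thins ultrathin chitosan and puts sulfur on the substrate, and thinning can precede any sulfur jump. Silver needs its own check. I will monitor bath pH across my series and run ellipsometry on flat silver companions, including buffer-only and coupling-reagent-only controls. Any concentration leaving less thickness than buffer alone is out, however bright its spectrum. I will compare thiol loading only among the coatings that stay intact.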